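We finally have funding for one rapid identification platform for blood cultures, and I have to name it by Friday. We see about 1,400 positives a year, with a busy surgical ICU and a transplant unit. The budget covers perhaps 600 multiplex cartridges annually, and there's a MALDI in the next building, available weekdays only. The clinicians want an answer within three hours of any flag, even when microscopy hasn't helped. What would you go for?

I would choose the BioFire FilmArray with the BCID2 panel. One cartridge covers Gram-positives, Gram-negatives, yeasts and key resistance genes in about an hour, so you need no Gram result to select it. Get two modules if possible.

- Reserve cartridges for the first positive per episode from ICU and transplant patients, plus yeasts and out-of-hours Gram-negatives.
- Send other weekday positives for direct MALDI after extraction.
- Keep about 50 cartridges for smear-negative flags with convincing growth curves, and verify that use locally. Include Candida albicans in that check, since yeasts can escape even a second stain and may account for much of what these bottles grow. A negative panel cannot exclude off-panel organisms, so always subculture.

Cobas eplex offers broader coverage, but suits you less because the Gram stain determines the cartridge.

Before Friday, count last year's eligible episodes and confirm overnight staffing. With 600 cartridges, promise three hours for priority patients only.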